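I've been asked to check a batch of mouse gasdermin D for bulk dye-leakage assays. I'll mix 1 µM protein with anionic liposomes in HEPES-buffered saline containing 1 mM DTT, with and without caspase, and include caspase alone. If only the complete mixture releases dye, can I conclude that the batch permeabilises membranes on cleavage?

I notice a stabiliser far more plentiful than the protein, and such excess can make a slight interaction inhibitory. In mouthwash, benzoate weakens the antiseptic, probably by gathering it into clusters. DTT can likewise reduce stable gasdermin D binding. Labs disagree, so for single-molecule work I'd omit it, check density against a reduced sample before sizing anything, and test for the S-acylation that even bacterial protein can carry.

But that concern arises at a few nanomolar protein. I'm using a micromolar, where leakage in reducing buffer is routine, and lost binding couldn't explain dye release anyway.

I'll keep the DTT and run the three samples as written. Release only from the complete mixture would support cleavage-dependent permeabilisation, which I'll record for this concentration and buffer.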